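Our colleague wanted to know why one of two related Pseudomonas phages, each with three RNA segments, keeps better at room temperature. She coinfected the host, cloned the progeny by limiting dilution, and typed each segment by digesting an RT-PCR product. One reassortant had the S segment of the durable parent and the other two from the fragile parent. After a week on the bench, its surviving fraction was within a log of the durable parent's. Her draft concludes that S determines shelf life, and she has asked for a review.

The words that stand out are "within a log." A stock with one durable particle in five would fall only about 0.7 log10 below the durable parent, even if all the rest died. Limiting dilution can put several particles into a well, and a digest can overlook a substantial second population. Her survivors could therefore carry an M or L segment she never detected.

The priority is to sequence all three segments from the lysate she tested, together with her own parental stocks. She should read the raw traces wherever the parents differ, because a consensus hides minorities. Both parental bases at several positions along a segment indicate a mixture. A clean S says nothing about M or L, since the second population may be another reassortant.

She should then type known blends of the parents to find her detection limit for each segment. Sanger sequencing usually needs a minority of roughly 15–25%. That limit must be compared with the share of durable particles needed to explain her result:

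f = (observed − low)/(high − low)

Low and high are the parents' surviving fractions on a linear scale, and observed is the lower confidence bound for her stock. Mixture can be dismissed only if none is seen and f clearly exceeds the limit. Any regrowth before titration would let much rarer particles account for the result.

Next, she should plaque-purify the stock and repeat both genotyping and storage on several subclones. Disagreement among them suggests a mixture. Agreement still leaves mutations inherited from their founder, so she should list all differences from the parents and test isolates from independent crosses, plus the reciprocal genotype. Even independent isolates can share a variant already present in a parental stock.

If durability consistently follows S through verified clones, her conclusion stands. For now, the draft should say that the detected genotype implicates S, with mixture and additional mutations not excluded.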